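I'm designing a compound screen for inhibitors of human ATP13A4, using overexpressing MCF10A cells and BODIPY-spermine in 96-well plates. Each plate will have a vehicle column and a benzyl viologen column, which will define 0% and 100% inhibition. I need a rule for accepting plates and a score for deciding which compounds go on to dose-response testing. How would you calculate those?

Change the reference wells first, because both calculations depend on them. Benzyl viologen at 1 mM for 90 minutes inhibits native MCF7 uptake, but causes no detectable decrease in your cell system. Your two columns would overlap, so good plates would fail and scores would be divided by little more than noise.

Use cells overexpressing inactive ATP13A4 D486N to define the floor. With W and M as the mean vehicle signals for wild type and mutant, percent inhibition is 100 × (W − test well) / (W − M). For plate quality, calculate Z′ = 1 − 3 × (SD of wild-type wells + SD of mutant wells) / (W − M).

For a drug control, pretreat with 10 µM MGBG for 30 minutes, then label with 1 µM probe for 2 hours. This spermidine analog reduces the uptake, but don't equate it with 100% inhibition. Include mutant and parental wells with and without it. Avoid overnight dosing, since it inhibits polyamine synthesis and overexpressers are especially vulnerable to it.

Accept plates with Z′ of at least 0.5 and a clear MGBG response, then advance the highest-scoring compounds that preserve viability.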